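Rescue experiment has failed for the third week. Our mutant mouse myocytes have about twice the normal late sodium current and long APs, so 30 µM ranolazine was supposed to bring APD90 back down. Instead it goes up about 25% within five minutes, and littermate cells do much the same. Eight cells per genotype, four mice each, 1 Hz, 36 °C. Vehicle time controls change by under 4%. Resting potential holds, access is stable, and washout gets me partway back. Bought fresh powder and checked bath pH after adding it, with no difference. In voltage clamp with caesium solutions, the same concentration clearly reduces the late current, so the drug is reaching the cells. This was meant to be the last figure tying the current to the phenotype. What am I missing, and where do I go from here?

Ranolazine is the wrong tool for this rescue. At 30 µM it prolongs mouse ventricular APD90 even while inhibiting late sodium current, so your hypothesis may still be right. The likeliest explanation is that it also blocks repolarising potassium current. Similar prolongation in littermates fits, and your caesium solutions would hide it. Ranolazine is known to block IKr, but that contributes little in adult mouse ventricle, so I wouldn't assume which channel is responsible. Your controls argue well against rundown or bad drug.

I'd proceed this way:

- Switch to a more selective blocker. Eleclazine (GS-6615) at 10 µM should shorten APD90, and GS-967 at about 0.1 to 0.3 µM is an alternative. Confirm late current suppression, then record paired APs in both genotypes. Look for mutant APD90 moving towards untreated littermate values. Littermates may shorten by a similar percentage, since normal cells have late current too, so report absolute changes as well.
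- Confirm with TTX at about 1 to 3 µM, watching upstroke velocity because it also reduces peak current.
- If you need ranolazine, try 3 and 10 µM. Shortening at low concentrations and prolongation at 30 would support competing actions, though there may be no clean window.
- To test the explanation directly, record outward currents with a potassium internal before and after 30 µM.

Check APD30 and APD50 in your existing recordings first, since early prolongation would point towards potassium block.

If selective inhibition removes the excess late current without shortening mutant APs, look for potassium or calcium current remodelling. The late current may then be only part of the phenotype, and the figure should say so.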